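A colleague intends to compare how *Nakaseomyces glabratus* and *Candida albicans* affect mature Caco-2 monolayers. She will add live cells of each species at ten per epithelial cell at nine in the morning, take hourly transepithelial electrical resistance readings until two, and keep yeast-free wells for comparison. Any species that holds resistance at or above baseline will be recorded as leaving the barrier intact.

Both species will pass this test, although *C. albicans* at that dose will already be breaking up junctions. Even harmless live yeast lift resistance in these cells for roughly six hours, which covers her entire schedule. She should add apical Lucifer Yellow at nine and track its basal accumulation against the yeast-free wells until at least four, when a leak should be becoming clear. Dye misses the earliest damage, so she should also fix spare inserts at eleven for ZO-1 staining. The plan can proceed once those two measurements replace resistance as the criterion.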